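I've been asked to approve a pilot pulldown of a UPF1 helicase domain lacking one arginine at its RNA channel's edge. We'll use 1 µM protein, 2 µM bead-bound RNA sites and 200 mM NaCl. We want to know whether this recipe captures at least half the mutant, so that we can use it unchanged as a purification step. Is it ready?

A tight binder is meeting plenty of partner here. Under such conditions output can sit at its maximum while the underlying strength falls a long way. Bloodstream trypanosomes likewise grow normally after losing most of their mitochondrial ATPase, apparently having capacity to spare.

For UPF1, losing one backbone contact can leave a nearly normal band, probably through the remaining contacts and concentrations far above the dissociation constant. Reports are mixed, and anyone claiming normal affinity should check by titration.

But our question is yield, under exactly the conditions we'll use later. If generous concentrations rescue a weakened mutant, the protein on the beads is still ours to collect. I'll approve the plan as written: run input and bound fractions together, correct for the proportions loaded, and see whether recovery reaches half.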